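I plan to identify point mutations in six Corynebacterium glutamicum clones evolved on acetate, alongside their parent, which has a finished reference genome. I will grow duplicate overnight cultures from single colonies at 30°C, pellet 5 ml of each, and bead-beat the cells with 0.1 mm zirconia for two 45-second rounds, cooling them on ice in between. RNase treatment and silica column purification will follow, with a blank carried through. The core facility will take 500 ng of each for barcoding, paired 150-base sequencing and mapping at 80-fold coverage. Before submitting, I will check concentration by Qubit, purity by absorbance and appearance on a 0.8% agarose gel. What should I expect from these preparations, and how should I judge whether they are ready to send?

Five milliliters of a dense overnight culture should contain tens of micrograms of chromosomal DNA. Some will stay in unbroken cells, given the tough envelope, and some will be lost among the beads or on the column. I would still expect a few micrograms, comfortably above 500 ng, though the yield could vary severalfold. Incomplete lysis should not distort the sequence of a clonal culture.

The beads will break DNA as well as cells, so I will probably see a broad band or smear from a few kilobases up to around twenty. That would be harmless, because the library needs inserts of only a few hundred bases. Nuclease damage would more likely push most of the material toward the bottom of the gel, and cooling followed by prompt purification makes that unlikely.

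RNA fragments surviving the column could inflate absorbance, but they will barely affect the Qubit DNA assay. Carried-over guanidine would lower the 260/230 ratio, and reagent contamination substantial enough to matter should register in the blank. Mutations arising during overnight growth should remain rare within each culture, while the duplicate colonies help expose any peculiar to one founder. Sequencing the parent will account for existing differences from the reference, and 80-fold coverage is ample for point mutations outside long repeats.

I will go ahead unchanged. A preparation is ready when Qubit shows at least 500 ng in the facility's accepted volume, the 260/280 ratio is about 1.8 to 2.0, the 260/230 ratio is roughly 1.8 or higher, and most of the DNA runs above a few kilobases, with nothing measurable in the blank. I will repeat only those that are short of DNA, clearly impure or mostly below about a kilobase. A smear of long fragments can go straight to the core.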